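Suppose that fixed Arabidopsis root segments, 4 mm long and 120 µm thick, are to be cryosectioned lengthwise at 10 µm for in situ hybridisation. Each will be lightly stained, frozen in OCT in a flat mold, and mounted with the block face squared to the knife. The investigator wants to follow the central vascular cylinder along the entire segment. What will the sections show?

The specimen is a fine thread, and its orientation is being inferred from its casing. Any such thread can lie slightly askew within a perfectly aligned casing. Because displacement increases with distance, a flat cut then passes through different layers at different points.

A root lying 1° off level drops 70 µm over this length. Its twelve possible full-length sections become five, and the much narrower vascular cylinder may appear whole in none. A vascular transcript present throughout could seem confined to one zone. How often roots freeze this way must be checked, by watching whether the profile migrates in successive sections.

The root should be placed in the cutting plane directly, without relying on the mold bottom. Plane a bed of OCT on the chuck with the knife, lock the head and mark the chuck's rotation. Lay the cold root, freed of old OCT, flat on the bed, cover with chilled OCT and freeze at once. Reseat at the mark before cutting. As this method comes from fixed worms, try a spare root first. Both ends should emerge almost together, and a control probe should retain its signal.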